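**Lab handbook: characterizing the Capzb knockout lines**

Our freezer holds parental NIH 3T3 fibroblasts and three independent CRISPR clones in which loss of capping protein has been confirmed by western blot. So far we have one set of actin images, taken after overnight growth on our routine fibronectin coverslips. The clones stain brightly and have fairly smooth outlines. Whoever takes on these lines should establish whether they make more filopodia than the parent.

Test the lines on bare glass and poly-L-lysine, with fibronectin as the strongly adhesive comparison. Our routine coating can give a false negative, because knockouts that make many filopodia when loosely attached may show only extra stress fibers and adhesions on it.

1. **Prepare all three surfaces together.** Leave the glass uncoated, apply 0.01% poly-L-lysine for 30 minutes followed by water rinses, or apply fibronectin at 20 µg/mL for one hour. This step matters most, since it can determine whether the phenotype appears.
2. **Seed the parent and at least two clones sparsely on each.** Coating affects normal cells too, and independent clones guard against clonal quirks.
3. **Keep serum identical.** Adsorbed and secreted matrix can turn glass into a stickier surface.
4. **Pilot fixation at 3, 6 and 18 hours.** Choose the first time with all lines attached and parental spreading steady, which limits matrix buildup. Neither these times nor the poly-L-lysine recipe has been validated for this assay.
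5. **Fix for 20 minutes in prewarmed 4% paraformaldehyde.** Pipette gently, or the most informative cells may wash away.
6. **Stain with phalloidin and project confocal stacks.** A single plane misses raised filopodia. Check saturation on the knockouts, which may hold several times more filamentous actin.
7. **Record filopodia per cell and edge-to-tip length.** Subtract parental values from knockout values on the same surface, then compare across surfaces. This separates the coating's general effect from its effect on the phenotype. There is no established effect size to expect.
8. **Stain for vinculin.** Big adhesions and dense stress fibers with scarce filopodia point to masking, so consult the weak surfaces before recording a negative.
9. **Film cells on the weak surfaces.** Retraction fibers resemble filopodia once fixed, whereas movies show which projections actually extend.
10. **Write the substrate beside each conclusion.** The answer may hold only on that coating.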